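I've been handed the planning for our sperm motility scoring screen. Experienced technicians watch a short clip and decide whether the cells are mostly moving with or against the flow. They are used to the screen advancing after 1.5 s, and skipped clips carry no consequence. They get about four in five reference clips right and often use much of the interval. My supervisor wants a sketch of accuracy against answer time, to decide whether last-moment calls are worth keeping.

The technicians know when that screen advances. Even with free skips, they may demand steadily less evidence as the moment approaches. I'll therefore sketch an early peak sinking gradually to about 50% at 1.5 s, clear clips included, with hardly any skips. Assuming a constant evidence standard would give a plateau and flatter the last calls.

The evidence comes from laboratory motion tasks and is mixed. Before recommending rescoring, I'll count skips, fit a logistic curve to post-peak accuracy on reference clips, and read it at 1.5 s.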